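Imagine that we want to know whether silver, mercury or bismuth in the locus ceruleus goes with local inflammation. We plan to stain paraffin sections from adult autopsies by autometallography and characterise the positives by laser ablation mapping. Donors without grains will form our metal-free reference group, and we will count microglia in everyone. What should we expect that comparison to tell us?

Roughly half or more of stain-negative cases in this tissue show one of those metals when mapped, with silver the commonest. So expect plenty of carriers in our supposedly metal-free group. We would be comparing people with and without stainable deposits, and any real link between metal and inflammation could be blurred. Could we just sort by the maps instead? No, because some stained cases map none of the three. We therefore stain and map every donor, and draw our reference group from those negative on both.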